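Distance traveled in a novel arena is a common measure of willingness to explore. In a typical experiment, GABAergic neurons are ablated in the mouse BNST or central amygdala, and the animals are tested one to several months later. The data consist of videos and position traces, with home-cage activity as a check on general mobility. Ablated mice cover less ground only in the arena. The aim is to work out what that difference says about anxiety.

The analysis follows from what the missing cells did. Both regions inhibit excitatory neurons in the posterior basolateral amygdala, which can drive severe seizures. Losing that restraint is the likely, though unproven, reason ablated mice can become epileptic within one to two months.

Suppose a mouse spends a fraction p of the test seizing or recovering, at mean speed u, and otherwise moves at mean speed v. Over time T, its distance is

D = T[(1 − p)v + pu].

An anxiety interpretation concerns v, but tracking supplies D. If u is near zero, losing a quarter of the session cuts distance by about a quarter with no change in v. Because unfamiliar places appear to provoke seizures, p at home cannot substitute for p in the arena. It must be measured during the test.

1. Look for visible evidence in mortality records and blinded videos, transfers included. Assign modified Racine scores for facial movements (1), head nodding (2), one-sided forelimb clonus (3), bilateral clonus with rearing (4), falling (5) and death (6).
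2. Capture subtler events with synchronized video-EEG in both groups. Use frontal and parietal skull screws, a cerebellar reference and 1 kHz sampling across several home-cage days, the transfer and the arena session.
3. Derive detection thresholds from baseline and control recordings. Align stops with the trace, seeking spikes and the high-amplitude discharge followed by flattening that marks a generalized seizure.
4. Obtain p by counting time from each onset through EEG recovery. Estimate v as distance outside those windows divided by time outside them.
5. Compare groups on seizure incidence, D/T and v.

If only D/T differs, seizure periods may account for the deficit. If v also differs, chronic epilepsy remains a candidate. Finding no events in a short recording does not exclude sporadic or deep seizures.

No typical value of p is established, and observations in males may not extend to females, partial lesions or small cell subtypes. Earlier testing or acute reversible silencing addresses normal function more directly, provided EEG accompanies it. Until then, attribute reduced distance to ablation and list seizures as a possible explanation.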